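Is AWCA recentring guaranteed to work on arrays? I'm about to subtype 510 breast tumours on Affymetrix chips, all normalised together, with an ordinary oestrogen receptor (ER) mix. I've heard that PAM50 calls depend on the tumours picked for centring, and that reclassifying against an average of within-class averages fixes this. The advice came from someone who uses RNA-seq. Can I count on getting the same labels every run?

You can count on better agreement, though a few labels will still change. The gain holds on Affymetrix arrays as well as in RNA-seq, and a large, representative, uniformly normalised cohort is the right setting for it.

The problem is real on arrays too. Each ER-matched draw gives slightly different medians, and tumours almost level between two centroids switch subtype. A big subset does not make that go away.

Begin with 60 ER-positive and 40 ER-negative tumours chosen at random. Take their gene medians off all the log2 profiles, and label each array by its highest Spearman correlation with the centroids. Then, from the uncentred values of all 510 arrays, work out a mean profile per subtype. Average these profiles with equal weights, skipping Normal-like if you have very few. Take that average off the uncentred values and label everything again.

Build this reference from your own arrays and keep it for future chips processed the same way. Use the second set of labels in your analysis, with the close calls flagged.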